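When does an unchanged score conceal a change? A bacterial defense gene can cut phage multiplication without reducing the number of plaques, the cleared spots on a lawn. Probably each infection still yields enough progeny to make a spot.

A parasite's vacuole can likewise shed much of its coat of host immune protein and still be counted as coated. Strong interferon stimulation hides reductions further, possibly by supplying excess protein. Both scores set a low bar.

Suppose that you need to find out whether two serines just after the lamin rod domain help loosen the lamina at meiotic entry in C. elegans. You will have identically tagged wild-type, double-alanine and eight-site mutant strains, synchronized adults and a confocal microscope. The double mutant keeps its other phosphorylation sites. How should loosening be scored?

Only part of the input is being removed, so an undemanding assay could return a full score. Detergent extraction is our equivalent of counting plaques or vacuoles: remaining phosphorylation probably suffices for it, making useful sites seem idle. A two-site mutant can extract normally while largely losing its meiotic drop in rim-to-interior ratio. Here the remedy is a second measurement, as weakening the detergent is untested.

1. Prepare all three strains unextracted and extracted (0.5% Triton X-100, five minutes).
2. Image unextracted nuclei in single equatorial planes.
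3. Calculate background-subtracted rim/interior ratios, then each gonad's transition-zone mean over its mitotic mean.
4. Compare genotypes. A rise from the wild-type value toward 1 indicates a contribution, even with normal extraction.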